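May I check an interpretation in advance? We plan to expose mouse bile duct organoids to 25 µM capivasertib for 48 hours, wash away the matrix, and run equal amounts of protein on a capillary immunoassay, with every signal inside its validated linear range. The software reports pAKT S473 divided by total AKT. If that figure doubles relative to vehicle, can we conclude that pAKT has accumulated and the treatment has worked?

Detector saturation is the familiar concern with these instruments, but your validated range takes care of it. What catches my eye is that you will see only a quotient, whose lower half might respond to the experiment. A change there is indistinguishable from the opposite change in the upper half. Something similar happens when cells are given extra copies of a scarce transfer RNA. The fluorescent protein meant as a control can rise too, possibly because the RNA reads additional codons, and dividing by it understates the target gene's response.

Your error would probably run the other way. Prolonged treatment with ATP-competitive inhibitors such as capivasertib can reduce total AKT in cancer lines. I can only suspect it in mouse organoids, but losing half the AKT would produce your doubling with no accumulation of pAKT at all.

To find out, run about three independent pilots, expressing pAKT and total AKT separately against total protein and then against vehicle. Let those establish pAKT's direction, because it usually rises even though the drug-bound kinase is inactive, but falls in some settings. Call the treatment successful when loading is even and downstream pS6 drops, backed by pPRAS40 or pGSK3β. Accept such samples whether total AKT has fallen or held steady.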